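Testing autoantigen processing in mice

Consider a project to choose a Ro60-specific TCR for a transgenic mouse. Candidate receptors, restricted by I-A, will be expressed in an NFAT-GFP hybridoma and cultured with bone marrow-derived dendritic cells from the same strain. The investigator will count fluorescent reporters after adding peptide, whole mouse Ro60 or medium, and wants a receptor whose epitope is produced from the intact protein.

The customary test requires more activation with protein than with medium. It can reject a useful receptor if the presenters already stimulate it. Unloaded human monocyte-derived dendritic cells can do exactly this to a DRB1*15:01-restricted Ro60 reporter, and anti-HLA-DR blocks the response. Display of the cells' own Ro60 is plausible but has not been established. In mice, treat the effect as something to check for, and the human amounts below as starting conditions.

1. Set up monocytes or blood mononuclear cells from the same strain beside the dendritic cells, each with unloaded wells. This is the main safeguard, since a weaker presenter may leave room to see a response.
2. Form immune complexes by incubating Ro60 for at least one hour with high-titer IgG that binds the mouse protein. Dilute tenfold to final concentrations of 2 µg/mL antigen and 20 µg/mL IgG. With human cells, complexes greatly reduce the antigen needed. Start loading dendritic cells as they mature overnight.
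3. Prepare loading controls of Ro60 with nonimmune IgG and an unrelated complex. Add wells for cognate peptide, reporter alone and an irrelevant TCR.
4. Treat loaded and unloaded cultures with 10 µg/mL of antibody against the restricting I-A molecule, or its isotype.
5. Incubate 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 mononuclear cells, and record the GFP-positive percentage.

Silent peptide wells, unblockable signals, or activation of the lone reporter or irrelevant TCR call for troubleshooting. Successful blockade demonstrates dependence on I-A and leaves the peptide's identity open.

With a low dendritic cell baseline, apply the customary test. With a high, blockable one, retain the peptide-confirmed receptor and turn to the other presenters, withholding judgment and seeking other matched cells if none is quiet. Choose for the mouse a receptor that gives a blockable rise over controls on presenters that activate it only after loading.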